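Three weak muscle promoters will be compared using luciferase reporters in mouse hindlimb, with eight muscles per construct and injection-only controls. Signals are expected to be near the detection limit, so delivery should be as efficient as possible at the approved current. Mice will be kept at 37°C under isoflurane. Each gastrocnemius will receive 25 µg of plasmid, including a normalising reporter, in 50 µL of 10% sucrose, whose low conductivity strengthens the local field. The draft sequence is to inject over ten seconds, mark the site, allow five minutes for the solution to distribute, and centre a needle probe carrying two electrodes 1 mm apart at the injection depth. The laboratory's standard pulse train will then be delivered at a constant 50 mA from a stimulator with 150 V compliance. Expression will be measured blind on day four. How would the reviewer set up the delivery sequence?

At constant current, the local electric field is the current density divided by the conductivity. Sucrose therefore helps only while the fluid around the electrodes remains poor in ions, and what counts is its composition when the pulses arrive.

Fifty microlitres injected into a gastrocnemius spreads largely between fibres, in close contact with salty interstitial fluid and perfused capillaries. Small ions diffuse roughly half a millimetre to a millimetre in five minutes, comparable to the whole electrode gap, and blood flow in a warm animal keeps replenishing them. Much of the conductivity advantage is thus likely to disappear during the wait. The plasmid gains little in return. It is distributed mainly by injection pressure, diffuses very slowly through muscle, and is exposed to extracellular nucleases meanwhile. Wider spread would hardly help a probe that permeabilises only its immediate surroundings.

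The stimulator would still report 50 mA, but the field would be weaker and fewer fibres would probably take up DNA. The normalising reporter can correct for variable delivery, and blinding protects the comparison, but neither recovers a signal below detection. Even with eight muscles each, three different promoters could all look like the injection-only controls.

Pulsing sooner has its own limit, because fresh sucrose raises resistance. A 150 V supply can sustain 50 mA only up to 3 kΩ, and the actual load depends on electrode geometry and tissue contact. That can be measured readily, so it does not justify waiting five minutes by default. Prompt pulsing is very likely to strengthen the field, although the gain in expression is uncertain.

The site should be marked and the probe positioned first, with the injection needle tip beside the electrode gap. The ten-second injection should be followed by the standard train within about five seconds, identically for every muscle. Delivered current and voltage should be checked on a pilot muscle to confirm that this sequence stays within compliance.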